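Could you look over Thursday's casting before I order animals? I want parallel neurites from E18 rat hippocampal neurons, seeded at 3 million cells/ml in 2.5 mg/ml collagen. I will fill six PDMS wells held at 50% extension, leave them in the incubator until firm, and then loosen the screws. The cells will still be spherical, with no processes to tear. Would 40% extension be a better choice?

Loosen the screws as fibrils first appear, about five minutes after loading at room temperature, and only afterwards incubate for 30 minutes at 37 °C. Releasing firm collagen can kill most neurons within three days, even spherical ones that look alive at two hours, probably because the network transmits the compression. Early release aligns the gel and spares cells at either extension, so timing outweighs that choice. The latest safe moment is unknown. Find the earliest that aligns labelled collagen, and confirm survival on day 3 against an unstretched well.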